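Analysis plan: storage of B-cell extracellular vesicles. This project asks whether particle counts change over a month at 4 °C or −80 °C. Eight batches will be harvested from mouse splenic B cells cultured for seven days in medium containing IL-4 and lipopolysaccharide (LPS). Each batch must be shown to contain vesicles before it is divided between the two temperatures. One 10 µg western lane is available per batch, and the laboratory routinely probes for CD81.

Batches will be qualified with CD81 as usual. That marker can wrongly exclude preparations from cells given only IL-4, for which CD9 is the dependable choice. Every culture here also contains LPS, and vesicle CD81 is strong under that stimulation, so no change of antibody is needed. After confirming the antibody on a pilot batch, we will run non-reduced samples beside cell lysate and processed cell-free medium. A batch will enter storage if its CD81 band clearly exceeds the medium control and it lacks calnexin, provided calnexin is visible in the lysate.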